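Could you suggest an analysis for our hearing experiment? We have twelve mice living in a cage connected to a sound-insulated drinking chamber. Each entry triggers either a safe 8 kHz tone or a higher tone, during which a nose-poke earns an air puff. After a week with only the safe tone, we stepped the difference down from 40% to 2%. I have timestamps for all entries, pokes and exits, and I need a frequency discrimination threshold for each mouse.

Your safe-only week is the place to start, because it shows how often mice leave without poking when they have nothing to fear. Many such visits are probably not drinking attempts. Scored as withholding, they inflate false alarms and make hearing look worse than it is.

Plot that week's visit lengths, split by whether the mouse poked. Look for a narrow pokeless spike, perhaps at a few seconds or less, ahead of a broad drinking hump. Before seeing any thresholds, pick a cutoff that covers the spike and captures hardly any pokes. If there is no spike, keep everything.

Drop visits below that one cutoff for both tones, poked or not. Longer pokeless visits stay.

For each mouse and step, compute (pokeless visits + 0.5)/(visits + 1), giving H for punished visits and F for the same days' safe visits. Convert these to standard normal quantiles and find where d′ = z(H) − z(F) crosses 1.

Please present filtered and unfiltered thresholds together, since some fast exits are real responses to the tone. Filtering should mostly lower F, so distrust it if H collapses.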